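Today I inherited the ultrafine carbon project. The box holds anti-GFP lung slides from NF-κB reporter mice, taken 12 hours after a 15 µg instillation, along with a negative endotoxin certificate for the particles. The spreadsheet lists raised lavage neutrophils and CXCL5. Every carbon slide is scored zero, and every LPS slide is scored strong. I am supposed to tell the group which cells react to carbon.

Neutrophils arrived even though every cell scored zero. Something made chemokine, and the stain did not reveal it. Clean carbon is a weak stimulus, so I suspect a detection limit, though I cannot prove that. The LPS slides only reassure me about large responses. I therefore cannot cross off any cell type.

I need RNA from separated populations, and ordinary mice will do. I will repeat carbon, vehicle and LPS with four independent preparations apiece, collecting at 12 hours and adding 3 and 6 hours for macrophages. I will sort those away from neutrophils, then prepare type II cells by dispase digestion and leukocyte and fibroblast depletion, checking pro-surfactant protein C.

My qPCR panel will cover Cxcl1, Cxcl5, Tnf, Il1b, Nfkbia and Nfkbiz. I will calculate 2^(−ΔΔCt) using Actb and Hprt, with each fraction's vehicle samples as its baseline. Several genes rising repeatedly will settle the call, even against a zero slide score. I should also find Cxcl5 induced somewhere, to match the lavage. A fraction that stays flat throughout but reacts to LPS gets recorded as having no detectable response.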